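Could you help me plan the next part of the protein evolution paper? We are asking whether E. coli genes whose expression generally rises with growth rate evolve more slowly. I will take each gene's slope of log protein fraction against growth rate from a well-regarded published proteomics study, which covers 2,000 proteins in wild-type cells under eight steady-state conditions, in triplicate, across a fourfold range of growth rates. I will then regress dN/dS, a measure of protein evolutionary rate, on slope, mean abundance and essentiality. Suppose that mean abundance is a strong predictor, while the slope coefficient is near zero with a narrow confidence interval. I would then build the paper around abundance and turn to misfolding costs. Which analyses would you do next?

Before turning to misfolding, let's see whether that null would mean what you want it to. Noisy slopes could pull the coefficient toward zero, but 24 samples over a fourfold range should estimate most of them reasonably well. Collinearity with abundance would widen the interval, and yours is narrow. Protein fractions must sum to one, but converting to amounts per cell adds the same constant to every log slope, leaving the coefficient unchanged.

What does the slope measure, though? You are asking about expression that generally rises with growth, and you have eight particular conditions. Each changes growth rate along with something else, probably nutrients or stress. An enzyme induced by one poor carbon source gets a steep negative slope, and triplicates reproduce it beautifully. Going by limited experimental evidence in E. coli, the problem goes beyond outliers. Many catabolic proteins rise when carbon limitation slows growth but fall when nitrogen limitation does, while ribosomal proteins fall with poor nutrition but rise under translation inhibition.

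So a precisely measured slope could largely reflect which conditions were chosen. That extra variation acts as error in your predictor, shrinking the coefficient and also its standard error, since the slopes are more spread out. You could get a tight interval near zero despite a real effect. Mean abundance spans orders of magnitude and transfers much better between conditions, so it would have an unfair advantage. I think this is a substantial risk, although abundance will very probably remain a strong predictor.

My next analysis would therefore be to recompute slopes from independent proteomics data in which growth was varied by different means, and correlate them with yours gene by gene. Resampling your own eight conditions would miss any bias they share. If the slopes agree well, refit using their shared component, allowing for its measured unreliability, and move on to misfolding if the null holds. If they agree poorly, your null applies only to this panel, and the original question needs testing on genes that rise consistently across limitations.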